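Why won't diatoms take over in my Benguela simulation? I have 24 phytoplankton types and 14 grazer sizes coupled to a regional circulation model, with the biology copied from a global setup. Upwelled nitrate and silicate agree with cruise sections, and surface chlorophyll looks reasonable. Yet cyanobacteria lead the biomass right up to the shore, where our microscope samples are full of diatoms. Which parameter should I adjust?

The natural first move is to raise the diatom growth rate, but fast growth and upwelling do not guarantee dominance. Check whether your grazers all inherited the same low-prey refuge. That can leave diatoms scarcest despite sensible chlorophyll, probably because it shelters small cells that are already the best nutrient competitors. Moving a common threshold up or down, or widening the prey preference kernel, is unlikely to help.

Make the threshold increase with grazer size:

1. Set T = a·V^0.27 mmol C/m³, with grazer volume V in µm³ and a = 0.012.
2. Add up all of that grazer's prey, weighted by size preference, to get F. The excess is X = max(F − T, 0).
3. Use gmax·X/(X + k)·(1 − exp(−ΛX)) for specific ingestion and split it among the prey. Keep your maximum rate gmax and half-saturation k, and set Λ = 1 m³/mmol C.

Rerun with a = 0.025 and a common-threshold control, changing nothing else. The scaling still lacks experimental confirmation, so judge it against your cross-shelf group biomass, succession and zooplankton-to-phytoplankton carbon ratio. Your very largest diatoms may still die out.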